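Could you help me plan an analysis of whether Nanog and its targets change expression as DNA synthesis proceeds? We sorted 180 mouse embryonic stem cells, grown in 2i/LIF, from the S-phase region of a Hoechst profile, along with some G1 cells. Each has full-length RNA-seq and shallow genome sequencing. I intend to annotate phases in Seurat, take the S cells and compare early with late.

Keep the whole S gate. Seurat assigns G1 whenever both phase scores are negative, so your filter could remove well over half your cells. The few S calls would be mainly early S, while G2/M calls would be late S, leaving you little to compare.

Order the cells by their DNA instead.

1. Count reads in 40–80 kb bins, correct against the G1 cells and call replicated bins with a two-state hidden Markov model.
2. Calculate 100 × replicated bins / analyzed bins, excluding X, abnormal chromosomes and blacklisted regions. Retain scores of 10–90%.
3. Fit each gene's log expression against this score with a generalized additive model. The curves for Nanog and its targets address your question directly.
4. For reusable markers, require a false discovery rate below 0.05 and TPM of at least 1 in at least 20% of cells. Check that their diffusion map follows the score, and that Plk1 rises along it in independent data from your cell type.

Evidence across cell lines is thin, so plot your default labels against the score to see what filtering would have cost.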